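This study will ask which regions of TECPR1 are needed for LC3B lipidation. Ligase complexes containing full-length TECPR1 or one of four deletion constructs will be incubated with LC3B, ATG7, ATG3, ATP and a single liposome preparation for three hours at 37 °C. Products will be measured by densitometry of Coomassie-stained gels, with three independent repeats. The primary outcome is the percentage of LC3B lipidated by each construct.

Scoring the whole fast band as product could make an essential region look dispensable. Even with an inactive ligase, ATG7 produces soluble AMPylated LC3B, which can share the mobility of LC3B-II. We will therefore measure the outcome after fractionation.

**Processing.** Protein stocks will be precleared. Finished reactions will be spun without detergent at roughly 180,000 × g for 30 minutes, with sedimentation verified by fluorescent lipid. Supernatants will be withdrawn immediately and fully. Each pellet and supernatant will be brought to identical volumes in sample buffer and loaded equally.

**Outcome.** Using linear-range intensities corrected for background, percent lipidation will equal **100 × fast pellet band / (all pellet LC3B + all supernatant LC3B)**.

**Controls.** Reactions lacking ATG3 will preserve AMPylation while preventing conjugation. Their pellets, together with liposome-free pellets, will define background. An ATP-free reaction is included but is insufficient alone, since it makes neither species.

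**Reporting.** We will list the soluble fast band separately for each construct. No fixed correction will be applied, because active ligases may deplete the intermediate.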